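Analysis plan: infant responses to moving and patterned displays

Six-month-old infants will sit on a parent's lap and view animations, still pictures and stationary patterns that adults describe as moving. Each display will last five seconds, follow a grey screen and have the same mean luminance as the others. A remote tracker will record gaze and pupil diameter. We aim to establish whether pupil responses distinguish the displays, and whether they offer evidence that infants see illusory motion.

The conventional first move would be to remove a second or two as light reflex and average the rest. We will not use that as our main score, because luminance-matched categories can separate about 350-500 ms after onset. An illusion may cause a short constriction, and a window opening during recovery can make it appear to be dilation alone.

1. Our primary outcome will be mean diameter across all five seconds minus the prestimulus mean, calculated identically for every condition. Keeping the short shared response costs little sensitivity.

2. We will use separate pilot recordings to find where category traces stop overlapping. The expected time of about 350 ms has limited support and may not hold for infants. Brighter onsets may prolong constriction, and overlap does not establish when the reflex ends. Any secondary score excluding the shared response will start at the pilot value.

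3. We will fit diameter = a + b × time over 400-650 ms, adjusted beforehand to the pilot traces, and compare b within infants. A negative slope can reveal constriction concealed by a mean near zero.

4. Since five-second averages dilute transients, we will also report means for zero to two and two to five seconds. We will show complete traces and state whether omitting the first second alters the conclusion. At plateaus we will inspect absolute diameter, because a pupil near its maximum has little room to widen.

5. Each illusion will have a non-illusory partner of similar luminance, colour, shapes, contrast and spatial frequency. Presentation order will be randomised.

6. Infants cannot rate motion, so adults will view the same images and rate each after recording. For each image, we will compare pupil responses in adults who did and did not see movement, checking that gaze stability was similar. This holds physical features constant, although it bears only indirectly on infants.

We will report early differences as stimulus-specific, and suggest a perceptual contribution only where these controls support one.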